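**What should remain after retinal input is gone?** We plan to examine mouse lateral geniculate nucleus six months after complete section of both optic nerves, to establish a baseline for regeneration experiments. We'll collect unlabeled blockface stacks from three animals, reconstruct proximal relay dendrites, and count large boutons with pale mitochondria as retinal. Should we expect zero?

**Best answer:** The obvious concern is terminals that are still degenerating, but six months is ample for those to disappear.

Expecting zero also assumes that nothing else fits your description. If another population does, the count persists without its target. Fly geneticists meet this when a green marker of mutant ovary cells appears in non-mutant cells, probably because its repressor is overwhelmed.

Your false positives would be F2 boutons, the dendritic terminals of local interneurons. They could leave a count above zero that suggests spared or regrown axons. Evidence from different labs is mixed, and denervated tissue may differ again, so check rather than assume.

A large, pale bouton is only putatively retinal, since F2 boutons overlap in volume and can have pale mitochondria. Go through every section of each candidate, assigning it to F2 if it has both incoming and outgoing synapses. Trace the others, looking for an interneuron dendrite with presynaptic sites. Report F2, unresolved and putatively retinal boutons separately in your baseline.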